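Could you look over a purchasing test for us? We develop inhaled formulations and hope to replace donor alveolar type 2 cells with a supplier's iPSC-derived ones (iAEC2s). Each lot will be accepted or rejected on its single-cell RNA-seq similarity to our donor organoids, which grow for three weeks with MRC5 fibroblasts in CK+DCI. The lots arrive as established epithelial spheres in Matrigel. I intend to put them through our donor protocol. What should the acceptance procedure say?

It should say that lots are tested without fibroblasts. Within a week, MRC5 cells lower SFTPC and NKX2-1 in iAEC2s and move a subset into a KRT17-positive transitional state. Your donor protocol could therefore make you reject a good lot.

Count backward from capture. At day −21, seed each insert with 5,000 sorted donor cells and 50,000 MRC5 cells. At day −7, plate the test lot alone in Matrigel at 400 cells/µL, with some feeder-free inserts to control for format. The iAEC2s grow about three times faster, so this brings both to similar confluence together. Feed CK+DCI every other day.

Capture live cells, selecting EPCAM-positive cells from cocultures, and include uncultured type 2 cells from the same donors. Correlate samples over about 3,000 variable genes, and flag SFTPC-low, KRT17-high clusters. State on the certificate that feeders and culture duration differed.

The fibroblast effect has not been established across iPSC lines. Before finalizing the procedure, grow the supplier's cells with and without MRC5 for a week, measure SFTPC and KRT17, and confirm the timing.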